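To find gut bacteria that a sugar-binding protein recognises, microbiologists sort the bound cells and sequence them. They often discard species undetected in the unsorted sample. Yet sorting can lift rare species into view, so this filter throws out real binders.

To identify members of a protein complex, biochemists may insist that two proteins each pull the other out of an extract. True partners often work in one direction only, possibly because the tag used for capture is buried. Both requirements exclude genuine cases for being hard to detect.

**Exercise**

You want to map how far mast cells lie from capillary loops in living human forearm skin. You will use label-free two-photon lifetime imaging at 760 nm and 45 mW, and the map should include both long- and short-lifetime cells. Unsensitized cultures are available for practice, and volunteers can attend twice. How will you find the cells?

**Solution**

Something must decide which objects enter the map, and any test suited to conspicuous members will drop an inconspicuous class. Demanding brightness would resemble demanding prior detection or two-way capture, with faint cells as the rare binders and one-way partners. Loops surrounded by such cells would look bare. Unlike discarded sequences, however, unrecorded photons cannot be reviewed later, so the remedy starts at acquisition.

The cultures would mislead you, because their long-lifetime cells are the brighter ones. In living dermis the order flips, for unknown reasons, and short-lifetime cells are about 2.5 to 2.7 times brighter. Use the first visit to measure both groups at matched depths, and put the threshold below the long-lifetime cells' signal. At unchanged power, set exposure to pilot time × required photons / pilot photons, using that dim group's counts. When mapping, also inspect faint, round cells in gaps in the collagen image, checking that they are granular and about 10 µm across.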